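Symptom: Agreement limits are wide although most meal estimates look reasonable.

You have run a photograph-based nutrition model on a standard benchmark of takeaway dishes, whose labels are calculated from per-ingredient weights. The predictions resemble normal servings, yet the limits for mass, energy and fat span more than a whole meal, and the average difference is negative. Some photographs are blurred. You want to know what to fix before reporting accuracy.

Check the benchmark's labels for physical plausibility before cleaning images or retraining. A handful of inflated weights can create apparent underestimation and stretch agreement limits up to tenfold. Nutrients scarce in the affected ingredients may look fine. Expect much less from discarding blurred test photographs, although the value of cleaning training images is unknown.

1. Put the predictions away and summarize each target's quartiles, standard deviation and extremes in every split. Flag impossible servings.
2. Compare ingredient weights with typical portions and with the stated total, even when that total looks sensible.
3. View flagged dishes. Fix weights only with independent evidence, such as an unmistakable decimal slip, and rebuild mass and nutrients. Retain true large orders, omit unfixable records from the corrected copy, and log everything.
4. Rescore the same predictions on both copies. With d as prediction minus label, report mean(|d|) and mean(d) ± 1.96 × SD(d) for each, with the numbers fixed and omitted.

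Never delete a dish just for its large residual. If the labels prove sound, report your original scores.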